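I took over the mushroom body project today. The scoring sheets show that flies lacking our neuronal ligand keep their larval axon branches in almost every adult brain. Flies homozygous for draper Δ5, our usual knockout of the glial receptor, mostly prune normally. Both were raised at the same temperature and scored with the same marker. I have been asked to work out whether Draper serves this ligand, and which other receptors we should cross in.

Before choosing crosses, I need to know whether these flies really lack Draper. The Δ5 deletion reduces transcription but spares the coding sequence, so leftover protein could be doing the pruning. I'll blot early pupal brains, obtain a coding null, and verify that every isoform is gone. Then I'll score it alongside Δ5, the ligand null and wild type for penetrance and severity. If it matches the ligand null, I need no extra receptor to explain these sheets. If it stays milder, I'll build the double mutants with that verified null.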